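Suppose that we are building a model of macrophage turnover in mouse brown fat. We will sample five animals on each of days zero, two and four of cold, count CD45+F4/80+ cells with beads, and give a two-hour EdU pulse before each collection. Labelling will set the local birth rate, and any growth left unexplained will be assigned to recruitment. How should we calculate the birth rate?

The model treats everything bearing one marker as one population, throughout a change of state. Yet markers often turn up on additional cell types as conditions shift, and a pooled rate then describes none of them. Reprogramming offers an example: O4, taken to identify myelin-forming cells, also appears on rat fat cells that have only partly converted.

A fast-cycling minority in our gate would raise the estimated macrophage birth rate and, by subtraction, hide recruitment. Imagine that 10% of the gate labels at 30%, and the rest at 1%. The pooled figure is 3.9%, nearly four times the majority's rate.

Cold brown fat probably contains such a minority. Its expanding monocyte-derived dendritic cells express F4/80, and proliferation transcripts appear mainly in dendritic cells rather than in the accumulating macrophages.

We should therefore resolve cell types before fitting anything. At every time point, exclude eosinophils and monocytes, count CD64+MerTK+ macrophages, and count CD11c+MHCII+ dendritic cells among the remainder. Pooled labelling is the sum of each subset's share multiplied by its labelled fraction, but only the macrophages' own fraction and counts belong in the model.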